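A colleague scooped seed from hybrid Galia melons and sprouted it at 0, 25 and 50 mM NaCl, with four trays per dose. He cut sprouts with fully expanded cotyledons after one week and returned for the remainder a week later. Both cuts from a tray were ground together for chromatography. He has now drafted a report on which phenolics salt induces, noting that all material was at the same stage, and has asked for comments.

The measurements describe each tray's harvest, but they cannot establish induction. Melon sprouts that are ready a week later can hold several times the hydroxycinnamic acids and much less of other phenolics, gaps that can exceed the effect of these doses. If salt pushes more sprouts into the second cut, the powder gains hydroxycinnamic acids even when neither group changes. A real response confined to one cut is meanwhile diluted.

No calculation will unmix these powders, so I recommend repeating the work with the cuts kept apart. Start with days 6 and 14, allowing salted trays one or two extra days. Take only fully expanded sprouts, and count and exclude overgrown ones. Freeze-dry and weigh each cut separately, aiming for at least 0.1 g.

Then model each compound with salt, cohort and their interaction, plus a random tray effect. Present salt comparisons within cohorts, together with each cohort's share of dry mass.

This pattern has little replication and may vary by cultivar. Comparing the two cuts in his controls will show how large the gap is in Galia.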